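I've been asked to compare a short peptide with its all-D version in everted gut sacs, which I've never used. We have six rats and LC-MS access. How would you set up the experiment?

I'd test both peptides in every rat, using one rat for practice and five for the comparison. Cut four 5 cm jejunal segments per animal, two per peptide, alternating positions.

Rinse with cold oxygenated Krebs buffer, evert gently over a wet rod, tie, and fill with 0.5 mL buffer. Incubate promptly at 37 °C in 10 to 20 mL carbogenated buffer containing glucose, 50 µM peptide and FITC-dextran 4 kDa to flag leaks.

Sample the bath at 0, 15, 30 and 60 minutes, then rinse, drain and measure each sac. Quench samples immediately in cold acidified acetonitrile with internal standard.

Compare intact peptide transported per area, paired by rat, alongside bath stability, since degradation may explain any difference. Keep the peptides in separate baths, because ordinary LC-MS cannot distinguish enantiomers.

An unblocked terminal glycine, being achiral, may still be trimmed, so D-substitution might only double the half-life. This varies, so check both peptides for trimming at either end in the practice run.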